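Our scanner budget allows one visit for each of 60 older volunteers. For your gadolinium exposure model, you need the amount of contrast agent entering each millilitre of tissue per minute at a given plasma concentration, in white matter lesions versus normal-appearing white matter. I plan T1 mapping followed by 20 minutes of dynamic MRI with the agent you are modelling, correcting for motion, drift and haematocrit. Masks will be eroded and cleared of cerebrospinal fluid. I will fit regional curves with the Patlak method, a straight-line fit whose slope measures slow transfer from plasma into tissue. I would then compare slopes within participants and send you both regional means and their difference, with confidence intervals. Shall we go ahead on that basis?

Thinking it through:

A Patlak slope reflects both the permeability of vessel walls and how much wall there is in each millilitre of tissue. Lesions may have fewer vessels, though labs report mixed results on their vascularity, so leakier walls could give an unchanged or even lower slope. That would matter if we wanted to infer barrier integrity. Our model, though, needs entry per tissue volume per minute at a given plasma concentration, and that is what the slope measures. Vessel area properly belongs in the number, and using the same agent avoids any conversion between compounds.

Lower blood flow in lesions might seem another difficulty. White matter receives roughly 0.1 millilitres of plasma per millilitre each minute, whereas transfer is typically 0.001 or less in the same units. Only about 1% at most is extracted, so even halving flow barely depletes capillary plasma. Differences in plasma volume are accommodated by the intercept.

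Patlak also assumes that little agent returns to the blood. Taking that generous transfer value and an extracellular fraction of 0.2, the time constant for return is about 200 minutes. Agent entering during our 20-minute scan has been there for roughly ten minutes on average by the end, so only around 5% would have left, and less at slower leakage. That is too little to change the exposure estimate materially.

The signal is small, which makes measurement error the remaining concern. Drift can mimic slow uptake, but we are correcting it, and shared residual drift largely cancels in the paired difference. T1 mapping accounts for the longer baseline relaxation in lesions, while motion correction and eroded masks limit mixing with neighbouring tissue and fluid. Regional averaging suppresses noise, and 60 participants give a confidence interval of about a quarter of a standard deviation either side of each mean. One visit is sufficient for those group estimates.

Yes, we should go ahead as planned. We can be reasonably confident that the two regional means and their difference will supply what the exposure model requires.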